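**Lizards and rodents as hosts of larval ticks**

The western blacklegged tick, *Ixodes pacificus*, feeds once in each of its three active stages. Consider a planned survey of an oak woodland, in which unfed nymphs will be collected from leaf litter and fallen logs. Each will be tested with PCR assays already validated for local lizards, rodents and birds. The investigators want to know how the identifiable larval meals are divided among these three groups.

Before assigning a host to a life stage, count the stages at which the tick has already fed. A host-seeking adult has fed at two. In laboratory-reared, membrane-fed *Ixodes ricinus*, some adults yield DNA from the larval host, so treating every detection as the nymphal meal can give the wrong answer. Results are not uniform across laboratories, and surveys of adults need their own check with ticks fed different known blood at each stage.

The woodland survey uses unfed nymphs, which have fed only as larvae. Any blood meal identified in them belongs to that stage. This follows from the life cycle and holds whatever explains the signals in adults. The ordinary procedure therefore applies.

1. Confirm the species and stage of each tick during sorting, and record where and when it was collected.
2. Clean the outside of each nymph and extract it individually, so that each result belongs to one tick.
3. Carry extraction blanks through every batch, and include positive and no-template controls on each plate, as in any PCR survey.
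4. Run the lizard, rodent and bird assays, and apply the established thresholds for a positive result.
5. Record ticks with no signal as unidentified. Failure to detect a host does not show that the tick fed on some other group.
6. For each group, divide the number of nymphs positive for it by the number with any identified host. Give a binomial confidence interval, and list any mixed results separately.
7. State how many nymphs were tested and how many gave an identification. The proportions describe larvae that survived to seek a host as nymphs and whose meals could be identified.

Report the lizard, rodent and bird detections directly as larval meals.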